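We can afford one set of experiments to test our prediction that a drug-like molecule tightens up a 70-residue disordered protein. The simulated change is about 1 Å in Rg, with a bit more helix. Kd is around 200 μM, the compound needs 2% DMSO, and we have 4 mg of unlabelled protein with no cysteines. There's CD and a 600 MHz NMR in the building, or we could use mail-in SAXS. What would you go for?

I'd choose SAXS, because it measures Rg directly, although 1 Å is near its practical limit. First confirm that the prediction holds against a matched protein-only simulation. Unbound frames from the ligand run can sometimes be expanded enough to fake the whole effect.

- Run 1, 2 and 4 mg/mL with and without 1.5 to 2 mM compound, if soluble, for roughly 90% occupancy. Duplicates at 50 μL use about 1.4 mg.
- Keep 2% DMSO throughout and use dialysis buffers as blanks, since mismatch could swamp the effect.
- Extrapolate to zero concentration, aiming for errors of 0.3 Å or less. Check that the prediction holds in calculated scattering curves with the ligand included.

If the compound aggregates or the facility can't reach that precision, use diffusion NMR with deuterated DMSO and a dioxane reference, though the hydrodynamic change will probably be smaller. If only the helix gain survives the simulation check, try NMR Hα shifts instead. Skip CD, because DMSO absorbs strongly in the far UV, where you'd measure helix.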